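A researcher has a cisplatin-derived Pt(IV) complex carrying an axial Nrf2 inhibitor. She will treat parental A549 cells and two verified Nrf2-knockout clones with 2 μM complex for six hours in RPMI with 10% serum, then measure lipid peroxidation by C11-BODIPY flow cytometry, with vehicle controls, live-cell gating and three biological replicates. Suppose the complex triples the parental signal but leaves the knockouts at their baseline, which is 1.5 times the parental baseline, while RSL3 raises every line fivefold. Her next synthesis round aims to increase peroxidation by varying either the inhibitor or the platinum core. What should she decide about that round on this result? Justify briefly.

Start by putting everything on one scale. Untreated parental cells are 1, treated parental cells are 3, and the knockouts are 1.5 with or without complex. An effect that disappears in a knockout is usually assigned to the missing target, which would favour varying the inhibitor. Yet complete loss of Nrf2 gives only half the signal seen in treated parental cells. Simple cooperation between platinum and Nrf2 loss does not explain the gap, since treated knockouts should then reach about 3 too.

Next, check whether the knockouts could have responded. RSL3 raises them fivefold, so neither the probe nor the supply of oxidisable lipid is limiting. Live-cell gating could hide badly damaged cells, but the RSL3 response survives that gate, and extensive platinum killing within six hours at 2 μM is unlikely. Agreement between two clones also argues against a clonal accident.

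Then consider whether all three lines receive the same active drug. A Pt(IV) complex must be reduced to release cisplatin and its axial ligand. A549 cells lack functional KEAP1, so constitutive Nrf2 activity sustains their large supply of glutathione and NADPH. Deleting Nrf2 could slow the release of both payloads, abolishing the response whichever one causes it, although results on such slowing differ between labs. RSL3 needs no reductive activation and cannot control for this. Alternatively, acute inhibition might produce a surge that adapted knockouts no longer show. Both explanations fit, but only the second singles out the inhibitor.

She should therefore hold the synthesis choice for one short experiment, comparing the conjugate with free inhibitor, cisplatin and their mixture in the same lines, which bypasses reduction. A small dose range is needed because uptake will differ. If the inhibitor alone reproduces the parental rise, she should vary it, whereas a requirement for cisplatin would keep the core in contention. Impaired activation is only a plausible risk, but I am confident that the present result cannot tell her which half to change.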